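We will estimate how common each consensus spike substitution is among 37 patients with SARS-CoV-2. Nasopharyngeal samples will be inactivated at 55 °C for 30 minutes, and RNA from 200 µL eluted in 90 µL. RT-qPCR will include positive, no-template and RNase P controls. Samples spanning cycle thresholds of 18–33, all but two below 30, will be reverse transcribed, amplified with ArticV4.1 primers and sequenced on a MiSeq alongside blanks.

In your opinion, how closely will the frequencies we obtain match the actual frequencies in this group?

Let's follow one viral genome from the swab. It starts wrapped in nucleoprotein, inside a virion or a shed cell, and then spends 30 minutes at 55 °C. Proteins denature, envelopes become leaky, and nucleases may reach some of the RNA. Could we lose enough to matter? We only need intact stretches of about 400 bases, and below a cycle threshold of 30 we generally have copies to spare. Even a rough twofold loss costs just one cycle. The genome is no longer replicating, and scattered damage will not write the same substitution into most copies, so the sequence we want survives.

Next our genome is extracted, eluted in 90 µL, and a portion is reverse transcribed. Here scarcity could matter for the two weakest samples, which may give patchy coverage or an occasional early copying error. Each patient contributes 2.7 percentage points, so even getting both wrong at a site would move its frequency by only about 5.4 points. Treating them as missing would usually move it less.

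Finally, the cDNA has to meet primers that fit. A mismatch could weaken an amplicon in one lineage, removing the carriers of a substitution selectively. ArticV4.1 was updated to accommodate Delta and early Omicron, and even a weak amplicon usually gives the right consensus at MiSeq depths. We would expect any failures to be local and visible, provided we trim primers and mask low coverage instead of filling it with reference sequence.

So, with clean blanks, we should match the actual frequencies closely, exactly at many sites and within about one or two patients at most others. We should report the number of callable samples at each position and flag any poorly covered amplicon. Since these 37 patients are the whole group of interest, there is no sampling error to add.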